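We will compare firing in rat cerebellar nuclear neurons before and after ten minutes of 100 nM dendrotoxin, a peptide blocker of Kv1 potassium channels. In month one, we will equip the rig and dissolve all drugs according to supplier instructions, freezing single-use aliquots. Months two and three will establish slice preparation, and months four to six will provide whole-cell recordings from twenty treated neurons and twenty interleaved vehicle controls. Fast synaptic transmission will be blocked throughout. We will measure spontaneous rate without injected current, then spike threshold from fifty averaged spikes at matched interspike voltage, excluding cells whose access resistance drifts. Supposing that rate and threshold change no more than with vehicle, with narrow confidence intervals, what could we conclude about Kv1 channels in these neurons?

The electrode will report spike timing and voltage. Could those measurements conceal a real change? Whole-cell dialysis can shift firing over ten minutes, but interleaved vehicle cells capture that drift. Excluding unstable access resistance and averaging fifty spikes at matched voltage should make threshold dependable. Could altered synaptic input cancel a direct effect? With fast transmission blocked, that seems unlikely.

So narrow intervals would convince me that the applied solution did little. Would they show that channels had been blocked without consequence? Only if active toxin reached them, and nothing here demonstrates that. A nominal 100 nM is ample for sensitive channels, but the peptide is dissolved in month one and used in months four to six, after roughly three to five months of storage. Its disulfide bonds make it fairly sturdy, and single-use aliquots avoid repeated thawing, so it may well be fine. Still, frozen solutions generally keep less reliably than dry peptide, and dissolving it correctly does not guarantee that shelf life. Dilute, positively charged peptide can also stick to tubes and perfusion lines. Any such loss could affect all twenty treated cells alike, producing precisely the tight match to vehicle described. More cells would not distinguish the explanations.

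And if the toxin works, does it cover the whole family? Alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6, while dendrotoxin-K favors Kv1.1. That narrows the wording of the conclusion without undermining the experiment.

As it stands, I am confident that a null result could not establish that Kv1 channels are absent or unimportant, because failed block remains a real, though unproven, risk. I would test the same aliquots through the same perfusion lines at the start and end of the recording period, on a known sensitive response such as the low-threshold potassium current in medial trapezoid body neurons. If that current is blocked, the null would support saying that dendrotoxin-sensitive channels contribute little to spontaneous rate or threshold under these conditions.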